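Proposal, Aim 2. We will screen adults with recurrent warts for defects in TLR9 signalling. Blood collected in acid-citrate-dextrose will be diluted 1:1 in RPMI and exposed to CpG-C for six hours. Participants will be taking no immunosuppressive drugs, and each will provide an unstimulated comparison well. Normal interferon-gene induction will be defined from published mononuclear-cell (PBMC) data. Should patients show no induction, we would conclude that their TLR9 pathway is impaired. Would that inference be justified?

Review. Medication is the confounder most reviewers would raise, and your entry criteria deal with it. My concern is that the patients and the definition of normal come from different sample types. Whenever a benchmark is carried from purified cells to a cruder preparation, the preparation's effects get credited to whoever supplied the sample. Here whole blood may lower the interferon readout in everyone, and people with intact TLR9 would be labelled deficient.

There is a specific reason to fear this. Healthy blood, under your conditions, can answer the oligonucleotides CpG-C and ORN-8L with mainly IL-1/NF-κB transcription and no evident interferon signature. The same blood mounts that signature to the small molecules R837 and R848. Thus even a normal R848 response beside a flat CpG-C response would not establish a selective defect. The evidence is limited, other groups' findings are mixed, and a role for plasma is only suggested.

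Please check first in healthy volunteers, titrating CpG-C in paired blood and PBMCs, with R848 to test interferon production and recombinant IFN-α to test responsiveness. Score inflammatory and interferon genes separately, as the percentage of each set induced at least twofold. Unless healthy blood reliably gives interferon with CpG-C, run the screen on PBMCs, with healthy controls processed alongside the patients.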